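Dear Mira,

To make protein droplets with talin, biochemists must open up its partner, vinculin. Two internal contacts hold vinculin shut. A familiar mutation that weakens just one gives essentially no droplets, so that contact seems irrelevant until both are disrupted.

Botanists track RNA movement between cells by the bleaching it causes around leaf veins. Mutants with defective channels still bleach, probably because sap and other channels deliver the RNA. In both cases, a spare mechanism preserves what is being scored.

Now to your plan.

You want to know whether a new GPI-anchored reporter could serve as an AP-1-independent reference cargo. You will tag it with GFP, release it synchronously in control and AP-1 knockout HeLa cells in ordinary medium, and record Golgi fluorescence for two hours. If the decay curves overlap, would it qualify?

Your curves, too, score an outcome without revealing its route. AP-1 is the weakened contact or faulty channel, and microtubule-dependent tubules are the surviving contact or the sap. You could therefore adopt a reference that actually relies on AP-1.

Without AP-1, GPI-anchored cargo can leave at normal speed in apparently unsorted tubules, so overlap would not qualify it. Run both lines with and without 10 µM nocodazole, added four hours before release and maintained. Check that controls still export, and reject the reporter if the knockout now lags. With microtubules intact, also release VSVG, which normally travels separately, and look for tubules carrying both.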